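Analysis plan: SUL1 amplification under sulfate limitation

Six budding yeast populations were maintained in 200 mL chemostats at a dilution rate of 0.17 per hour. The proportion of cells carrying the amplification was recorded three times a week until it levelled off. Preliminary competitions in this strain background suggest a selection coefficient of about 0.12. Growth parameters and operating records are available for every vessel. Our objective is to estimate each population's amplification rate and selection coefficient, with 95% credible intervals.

Sweep timing in a chemostat reflects culture dynamics as well as mutation supply. Near s = 0.1, Wright–Fisher fits therefore give sound selection estimates but rates about three to five times too high, with misplaced intervals, despite close fits and matched effective population size.

We will fit each vessel using a stochastic chemostat model that includes start-up, overlapping generations, nutrient-limited growth and competing mutants. Any Wright–Fisher rate will be divided by its estimated-to-true ratio, obtained by fitting chemostat simulations with known parameters near our estimates. Because evidence across configurations is limited, those simulations will also test both models' interval coverage.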